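## People return to their own misplacements

When people learn object locations approximately and take a baseline test without feedback, roughly three quarters of their placements a day later fall closer to their own baseline answers than to the true locations.

The usual score, distance from the true location, can therefore hide how well an intervention such as cueing stabilizes memory. Subtracting baseline error does not solve this, because distances discard direction. An object placed 80 pixels off target that then moves 40 pixels sideways ends up 89 pixels off, registering only 9 pixels of change.

## Score both drift and error

Set aside wild baseline guesses, which make meaningless reference points, and match cued and uncued objects on baseline error. Compute two straight-line distances for every delayed placement:

- Drift is the distance from that person's baseline placement, and measures stability.
- Error is the distance from the true location, and measures accuracy.

Choose the primary score before comparing conditions. Report both, since a stable memory can still be wrong. Brief visual cues during wakefulness can reduce drift without detectably reducing error, although drift is not established as the more sensitive measure.

## Where the offsets might come from

One untested explanation is that training leaves a slightly wrong stored location, which the baseline test reveals and a cue reactivates. Alternatively, people may learn their own uncorrected baseline answer. Drift measures the stability of that answer either way, but low drift does not show that the original learning was preserved.

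## Check whether offsets persist

If your setup differs from that described below, pool conditions and compare each person's mean drift with their mean error. If drift is clearly smaller for most people, offsets persist, so use drift to assess stability. This does not identify their cause. Otherwise, keep error primary but still report drift, because noisy baseline answers or heavy guessing at retest can mask real offsets.

## Choosing the reference point

The pattern is established for young adults who learn screen locations to within 200 pixels (about 5 cm) and are retested after about 24 hours. Stricter training is not guaranteed to remove it.

Error alone is enough when baseline placements are almost exactly on target. Use error if correct locations are shown again after baseline, because drift would count correction as forgetting. Keep error primary when your question concerns correctness. When it concerns stability, score drift and report error beside it.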